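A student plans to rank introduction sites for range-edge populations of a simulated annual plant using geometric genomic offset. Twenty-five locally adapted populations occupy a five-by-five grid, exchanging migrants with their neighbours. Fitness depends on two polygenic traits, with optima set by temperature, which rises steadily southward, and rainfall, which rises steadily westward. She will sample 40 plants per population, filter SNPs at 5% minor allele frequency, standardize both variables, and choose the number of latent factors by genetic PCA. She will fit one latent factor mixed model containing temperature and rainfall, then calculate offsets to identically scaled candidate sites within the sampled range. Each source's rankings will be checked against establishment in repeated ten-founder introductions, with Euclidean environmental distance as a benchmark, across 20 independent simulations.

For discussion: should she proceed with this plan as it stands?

The step most likely to have an unintended effect is the latent factor correction. Migration between neighbours creates smooth genetic gradients across the grid, and temperature and rainfall follow those same axes. The leading principal components will therefore probably mix neutral structure with adaptation, and factors meant to remove the former may absorb some of the latter. That would be serious if the aim were to identify causal loci.

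For ranking sites, the consequences are milder. Geometric offset is a squared environmental distance weighted by the estimated genetic effects, so shrinking all effects by a similar amount leaves the order unchanged. Distortion requires one environmental direction to be weighted wrongly relative to the other. On a square grid with two steady, perpendicular gradients, nothing stated suggests a strong systematic imbalance. Neutral clines should likewise contribute along both axes. Chance imbalances may arise in individual runs, but comparison with establishment across 20 simulations will measure their cost.

The routine processing also looks harmless. The frequency filter discards rare variants, including some locally useful ones, but common alleles should carry most of the broad polygenic clines. Standardization could distort distances if candidate sites were scaled separately, yet they share the same scaling and lie within the sampled range. The perpendicular gradients are uncorrelated, so one joint model can distinguish them. Edge populations may have reduced diversity, and ten founders add demographic chance, but rankings are assessed within each source and introductions are repeated.

Euclidean distance may perform as well as offset, particularly if the two traits experience similar selection. That would be an informative outcome, and the benchmark prevents a simple distance effect from being credited to genomic information.

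She should go ahead as planned. The risk of misleading rankings appears modest, and the design tests them directly against an independent outcome. Confidence is reasonably high for this simulated landscape, although it remains open whether offset will improve on environmental distance alone.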